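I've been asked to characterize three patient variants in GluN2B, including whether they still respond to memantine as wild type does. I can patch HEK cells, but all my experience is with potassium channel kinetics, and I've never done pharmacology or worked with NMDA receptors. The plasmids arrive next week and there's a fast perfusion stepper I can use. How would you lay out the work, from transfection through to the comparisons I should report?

Get wild type working first, then measure each variant's agonist sensitivity, magnesium block, kinetics and memantine IC50, with wild type alongside in every transfection.

Transfect GluN1-1a, GluN2B and GFP at 1:1:1, about 1 µg total per 35 mm dish, and record 24 to 48 hours later. Expression kills cells, so add 200 µM APV and 200 µM 7-chlorokynurenate to the medium, and wash them off before recording.

Use an external of 150 mM NaCl, 3 KCl, 10 HEPES, 0.5 CaCl2 and 0.01 EDTA, without magnesium. Set pH carefully to 7.4, since protons inhibit these receptors. Use a caesium internal with 5 to 10 mM BAPTA and 4 mM MgATP, and hold at −60 mV. Keep 100 µM glycine in every barrel and step into glutamate for a few seconds every 30 s.

Start with glutamate and glycine curves, roughly 0.03 to 100 µM, each with the other saturating. Wild-type EC50s are around 1 to 2 and 0.3 µM respectively, and shifted variants may need more agonist in later tests. Measure deactivation after a 5 ms pulse of 1 mM glutamate on lifted cells, then test 1 to 1000 µM magnesium and run a current-voltage curve in 1 mM.

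Memantine blocks open channels, so apply 0.03 to 30 µM in half-log steps during saturating agonist. Let each step settle, often for 30 to 60 s, or you'll underestimate potency. Wash with agonist present to release trapped drug, and use agonist-only runs to correct for rundown. Expect a wild-type IC50 near 1 µM. Repeat in 1 mM magnesium, extending to 300 µM, because magnesium weakens memantine block and can change how the variants rank.

Fit each cell with the Hill equation, aiming for eight cells per measurement across three transfections. Compare log EC50s and IC50s, reporting fold changes with confidence intervals, plus current density, desensitization and weighted deactivation time constant. If a variant gives little current, check surface expression and try oocytes for its pharmacology.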